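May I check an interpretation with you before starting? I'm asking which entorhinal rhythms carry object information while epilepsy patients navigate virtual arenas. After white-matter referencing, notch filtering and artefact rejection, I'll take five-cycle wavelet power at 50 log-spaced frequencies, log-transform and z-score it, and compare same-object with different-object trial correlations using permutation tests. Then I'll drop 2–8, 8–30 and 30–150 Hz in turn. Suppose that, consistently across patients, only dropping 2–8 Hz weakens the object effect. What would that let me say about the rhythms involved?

Removing a band tests how much the object contrast depends on those features, so the first question is whether the three removals are comparable. One band could seem special simply because it supplies most of the features or variance. With 50 log-spaced frequencies from 2 to 150 Hz, however, the bands contain roughly 16, 15 and 19 frequencies. Five-cycle wavelets give similar overlap between neighbours throughout, and z-scoring each frequency removes the natural dominance of low-frequency power. No imbalance here is large enough to single out 2–8 Hz.

A second issue is unequal sensitivity. Higher-frequency activity is often more local and may be sampled less reliably, and information duplicated across bands can survive removal of either one. This limits what the two null results mean, but it does not explain away a consistent loss when the low band is removed.

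Finally, wavelet power registers slow transients and aperiodic activity as well as oscillations. A purely broadband change would be expected to involve the other bands too, so it is a less likely explanation. Slow evoked activity remains possible, which matters for calling the signal a sustained rhythm but not for locating it in frequency.

The result would support the conclusion that entorhinal 2–8 Hz power, in the delta and theta range, contributes object information that the other bands do not replace, and is the main identifiable contributor to this effect. That claim should rest on a direct comparison of the reductions, since merely losing significance is insufficient. It would not show that faster activity carries no information or that theta is causally needed for memory. Analysing 2–8 Hz alone would establish whether it is sufficient, and a spectral peak above the aperiodic background would support describing it as an oscillation.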